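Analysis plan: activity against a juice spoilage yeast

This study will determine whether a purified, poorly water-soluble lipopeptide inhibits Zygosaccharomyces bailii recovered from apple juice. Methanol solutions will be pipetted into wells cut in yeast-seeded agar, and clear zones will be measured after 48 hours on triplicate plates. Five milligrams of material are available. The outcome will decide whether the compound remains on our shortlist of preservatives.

We will test 0.05, 0.5, 5, 50 and 100 µg per well in equal volumes, alongside methanol alone. Although poor solubility suggests a plateau, a hydrophobic peptide's zone can peak and then disappear at tenfold higher loading. Blank top doses will therefore not disqualify the compound.

Twofold steps on either side of the widest zone will locate both limits of activity. We will plot all doses, including blanks, and report the lowest active, best and highest active amounts. Evidence for such declines is narrow, so these plates must establish whether one occurs with yeast.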